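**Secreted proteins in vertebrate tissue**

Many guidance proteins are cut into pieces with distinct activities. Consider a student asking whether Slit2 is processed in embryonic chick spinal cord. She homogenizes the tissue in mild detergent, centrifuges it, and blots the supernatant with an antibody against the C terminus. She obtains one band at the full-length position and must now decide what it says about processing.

The usual first move is to call the protein uncleaved. However, a cleared lysate contains only what dissolved, and a fragment may extract less readily than its precursor.

Fly Slit illustrates the uncertainty. Some laboratories readily detect its C-terminal fragment near 80 kDa without collagenase, whereas others seldom see it until digestion reveals it near 40 kDa. The difference is unexplained, and chick tissue needs its own test.

First, inspect every plausible fragment size, since the fly sizes may not apply. Probe the N terminus too, because either fragment indicates cleavage. Next, gently dissociate fresh tissue and blot the medium. Incubate washed cells with and without collagenase, then blot both supernatants and lysed pellets. Also extract the detergent-insoluble pellet in hot SDS.

A fragment seen only after digestion suggests matrix retention, provided the enzyme does not generate it from soluble full-length protein. Make these checks before invoking degradation or absent processing. The ratio fragment / (fragment + full-length) estimates the steady-state cleaved fraction only when recovery and detection are comparable.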